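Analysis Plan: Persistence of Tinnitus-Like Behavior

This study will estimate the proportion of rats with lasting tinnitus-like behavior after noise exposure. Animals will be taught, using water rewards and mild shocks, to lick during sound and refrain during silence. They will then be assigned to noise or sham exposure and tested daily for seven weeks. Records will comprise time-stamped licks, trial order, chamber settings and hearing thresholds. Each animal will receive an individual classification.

**Condition for valid comparison.** Every rat, including shams, will remain on its final training current and shock schedule throughout follow-up. Withdrawing shock to avoid training out tinnitus would weaken suppression and carry controls over the baseline cutoff, inflating incidence. Capped, intermittent shock can prevent this drift while preserving the signal.

**Session audit.** Logs must show about 200 sound trials from five bands and 50 silent trials, randomly ordered and eight seconds long. Every third sound lick earns water, and silence earns none. Shocks last one second at the lowest current that breaks spout contact, typically 0.25–0.75 mA. They follow no more than half of silent licks, spare the first two seconds, and number at most two per preceding band and ten per session.

**Outcome.** We will remove lick-free runs beginning with a sound trial, since inactivity resembles suppression. We will then compute licks per silent trial for each preceding band.

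**Classification.** The cutoff will be the upper limit of four stable baseline sessions, expected to be near one lick per trial. A rat is positive if at least one band consistently exceeds it through weeks five to seven. Earlier weeks will not count, because nearly all exposed rats start positive and some remit and relapse. Incidence is the number of positive exposed rats divided by all exposed rats.

**Checks.** Shams must stay within cutoff, sound licking must be unchanged, and hearing thresholds must be similar in positives and negatives. Negatives will be tested three hours after salicylate (350 mg/kg intraperitoneally), with a saline control. A rise in silent licking that resolves within five days will confirm that they can respond.

**Limits.** Support comes from males exposed bilaterally while awake, so incidence may differ with unilateral, anesthetized exposure. Tinnitus will not be independently verified, and apparent recovery may partly reflect relearning.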